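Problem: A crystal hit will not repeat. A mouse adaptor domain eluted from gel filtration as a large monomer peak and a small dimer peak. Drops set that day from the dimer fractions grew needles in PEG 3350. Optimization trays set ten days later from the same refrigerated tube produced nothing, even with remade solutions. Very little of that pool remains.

Remedy: Retry the original condition with newly isolated dimer. The stored pool may have partly reverted to monomer, which new solutions cannot fix. This cause is thinly documented, so check by reinjecting some. To obtain more dimer, hold unfractionated protein at several mg/mL and 4 °C, where the small peak may become dominant within days. Follow the peak areas daily for at least three days, stopping if aggregation or losses appear. When the ratio settles, rerun gel filtration and set drops immediately. Keep the pools unmixed and flash-freeze spare aliquots at once.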